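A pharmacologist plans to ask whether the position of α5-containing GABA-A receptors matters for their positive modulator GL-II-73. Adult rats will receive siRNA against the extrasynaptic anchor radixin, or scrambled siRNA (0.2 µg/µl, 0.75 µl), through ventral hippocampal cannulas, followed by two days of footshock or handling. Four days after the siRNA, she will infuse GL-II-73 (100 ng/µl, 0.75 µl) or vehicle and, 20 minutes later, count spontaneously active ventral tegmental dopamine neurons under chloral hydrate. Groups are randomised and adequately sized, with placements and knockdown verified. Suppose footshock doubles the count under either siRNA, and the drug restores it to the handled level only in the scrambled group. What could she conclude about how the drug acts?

Loss of a drug effect after knockdown could simply mean that the circuit is damaged or driven beyond rescue. Here, however, handled counts provide a baseline and footshock doubles the count under either siRNA. Assuming similar absolute counts, the circuit remains responsive and the drug faces the same deficit in both groups. Surgery, infusion and chloral hydrate are shared, so they are unlikely to explain a selective failure.

The more substantial question is whether removing radixin changes only receptor position. Radixin links membrane proteins to actin, so knockdown might also reduce surface α5 receptors or disturb other proteins. Abolishing the response through receptor loss would probably require substantial depletion. Releasing these receptors from radixin is instead expected mainly to let them diffuse into synapses, and the preserved baseline offers some reassurance against a major loss of inhibition. Redistribution is therefore the likelier explanation, although verified knockdown does not itself demonstrate it.

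She could conclude that GL-II-73 needs ventral hippocampal radixin to reverse the stress-induced increase in active dopamine neurons. This supports the interpretation that receptor position matters, with the drug acting through extrasynaptic α5 receptors, most plausibly by strengthening tonic inhibition and reducing hippocampal drive to the dopamine system. Showing preserved surface α5 with greater synaptic localisation would secure the positional claim, while recording tonic currents would test the proposed mechanism directly.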